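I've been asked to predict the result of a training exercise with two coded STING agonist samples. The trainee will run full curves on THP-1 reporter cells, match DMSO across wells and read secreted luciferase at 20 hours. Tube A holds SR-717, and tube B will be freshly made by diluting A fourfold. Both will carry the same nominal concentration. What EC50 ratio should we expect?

Two samples ranked under one condition make me pause, since the condition may suit only one. An antibacterial enzyme can, for unknown reasons, look inactive in a buffer that a related construct seems to prefer. With accumulating reporters the risky condition is time, because a slower agonist can keep gaining potency and change the ratio.

That requires the samples to behave differently over time, though, and these contain the same molecule from the same solution. Wells with equal actual concentrations will follow the same course, whichever tube supplied them. Any drift in EC50 therefore multiplies both values equally and cancels.

I expect B's nominal EC50 to be about four times A's, with matching slopes and maxima. We'll keep the single 20-hour reading and divide as usual.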